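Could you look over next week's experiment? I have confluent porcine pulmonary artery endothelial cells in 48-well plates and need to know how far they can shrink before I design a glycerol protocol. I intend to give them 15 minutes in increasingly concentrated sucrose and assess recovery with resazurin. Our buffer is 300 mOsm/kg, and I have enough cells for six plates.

A quick sucrose curve could lead you to report injury from one solution as the cells' volume limit. Attached endothelial cells can suffer more in sucrose than in NaCl of the same nominal osmolality, while salt alone could make sugar washes look safer than they are. The essential change is to put both on every plate.

1. Use HEPES-buffered saline with calcium and magnesium to prepare paired solutions at 500, 1000 and so on up to 4000 mOsm/kg.

2. Weigh solutes per kilogram of water. At molality m, sucrose contributes about m(1 + 0.095m) Osm/kg, and NaCl contributes 1.85m, rising to 2.0m when concentrated. Reaching 1500 mOsm/kg takes about 375 g sucrose or 38 g NaCl.

3. For dilutions, estimate osmolality as (V₁w₁M₁ + V₂w₂M₂)/(V₁w₁ + V₂w₂), where V is volume, M is osmolality and w is density times water mass fraction. This neglects nonideality, so verify by osmometry.

4. Take baseline resazurin readings, expose both series together for 15 minutes, return them to isotonic buffer, and reread after 24 hours in culture. Yield is each well's final-to-baseline ratio divided by that of isotonic controls given the same washes.

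5. Fit each series to Y = A + (1 − A)/(1 + (ΔM/B)^C), where ΔM is osmolality minus 300 and A, B and C are fitted.

6. Overlay the curves. Overlap points toward shrinkage injury. If they separate, remeasure the solutions and look for bare patches. Stripping by viscous washes and salt entry are possible but unproven explanations.

7. Set your limit before the worse curve starts falling appreciably. If that were 1200 mOsm/kg, the minimum osmotically active volume would be 300/1200, or 25% of normal. Confirm it with the complete glycerol procedure.

Other groups have mixed findings, so check which solute is harsher in your porcine cells. Swelling and glycerol toxicity need their own experiments.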